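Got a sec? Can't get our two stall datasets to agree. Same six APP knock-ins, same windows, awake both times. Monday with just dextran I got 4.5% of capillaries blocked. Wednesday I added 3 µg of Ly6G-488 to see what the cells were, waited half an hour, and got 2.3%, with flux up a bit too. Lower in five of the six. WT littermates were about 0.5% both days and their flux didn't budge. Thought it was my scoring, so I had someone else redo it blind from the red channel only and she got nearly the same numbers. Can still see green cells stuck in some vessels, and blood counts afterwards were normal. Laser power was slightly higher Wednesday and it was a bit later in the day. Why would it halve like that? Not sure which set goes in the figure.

My best bet is the Ly6G antibody. Your 3 µg is about 0.1 mg/kg, and even that can raise flow in APP mice, probably by weakening neutrophil adhesion and releasing stalls. It needn't deplete cells or free them all, so normal counts and some stuck cells still fit, and WTs have few stalls to lose. Evidence at this dose is mixed, though, so it needs testing.

Use Monday's set for the figure, and report Wednesday separately as post-antibody and a probable underestimate.

To check, take antibody-naive knock-ins and WTs if possible, image with dextran alone, then rescan the same vessels 30 minutes after Ly6G or a matched isotype. Hold power and time of day constant, and track running. A drop only with Ly6G settles it. If both drop, suspect arousal or the injection. If neither does, suspect day-to-day variation and average several dextran-only sessions.

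From now on, measure flux and count stalls before adding antibody.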